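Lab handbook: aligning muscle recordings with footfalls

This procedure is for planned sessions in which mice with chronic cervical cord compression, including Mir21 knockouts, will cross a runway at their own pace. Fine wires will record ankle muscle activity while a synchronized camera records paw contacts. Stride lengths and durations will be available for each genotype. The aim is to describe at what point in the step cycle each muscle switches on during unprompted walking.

Use the gait recordings as they are. A performance test becomes necessary when gait is taken as a measure of capacity, because female Mir21 knockouts with 12 weeks of cervical compression take shorter strides than wild types despite swimming faster and staying longer on a rotating rod. This procedure describes spontaneous walking itself, so the step the mouse actually takes is the correct reference, whatever shapes it.

1. Select uninterrupted crossings, because stops and turns break the regular cycle.
2. Mark consecutive contacts of the recorded hind paw, because these define the start and end of each cycle.
3. Detect muscle onset with one threshold rule throughout, so that scoring is consistent between groups.
4. Calculate onset phase as 100 × (onset time − contact time) / cycle duration, which puts long and short cycles on one scale.
5. Compare crossings of similar speed, because step timing changes with pace.
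6. Summarize each mouse before each group, since steps from one animal are not independent, and report the result as muscle timing during spontaneous walking.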